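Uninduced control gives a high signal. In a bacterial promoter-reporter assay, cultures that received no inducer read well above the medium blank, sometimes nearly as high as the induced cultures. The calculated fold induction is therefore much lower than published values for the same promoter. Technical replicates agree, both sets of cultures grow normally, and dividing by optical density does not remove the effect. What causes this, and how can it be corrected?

The likeliest cause is real reporter expression without inducer, either carried over from the starter culture or produced during the assay. Cell background is also possible, since a medium blank does not account for it. To distinguish these, follow the uninduced strain and a promoterless control from inoculation onward.

- If signal per OD starts high and falls, reporter has carried over. Many promoters become active in stationary phase, and GFP and LacZ are stable. Dilute the starter 1:1000 and allow at least five or six doublings before inducing.
- If the promoterless control is also high, the cause is autofluorescence or endogenous enzyme activity. Subtract its signal at matched OD, and use minimal medium or a host lacking that activity.
- If signal stays high only in the reporter strain, the medium may contain an inducer, such as trace lactose in tryptone. Compare with defined medium.
- If it persists in defined medium, repression is probably inadequate, often because a multicopy plasmid titrates the repressor. Check the host genotype, then supply more repressor or lower the copy number.

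Also read a dilution of the induced sample, because a saturated detector or exhausted substrate compresses the ratio. If nothing helps, sequence the promoter and regulator, and retest fresh transformants under the published conditions.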